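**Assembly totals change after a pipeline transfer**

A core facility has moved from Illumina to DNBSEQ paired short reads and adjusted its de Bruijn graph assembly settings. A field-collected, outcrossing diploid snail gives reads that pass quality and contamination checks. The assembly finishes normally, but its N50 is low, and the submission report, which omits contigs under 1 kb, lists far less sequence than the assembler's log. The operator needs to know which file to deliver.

**Cause.** Such totals arise when short reads from two differing chromosome copies create alternative graph paths, whichever instrument produced them. From about 1% heterozygosity upward, a slight settings change can shatter the assembly. Redundant fragments may inflate it by half while real sequence goes missing, so the filtered file is suspect too.

**Procedure.** Step 3 is the decisive check.

1. Derive haploid size and heterozygosity from the k-mer spectrum of the raw reads.
2. Build assemblies across several settings, including consecutive values. Total each at 200 bp and 1 kb cutoffs, and be wary of steep drops.
3. Map the reads to each, remove duplicates, call variants, and divide SNPs by length. An oversized assembly with depressed heterozygosity and depth is probably expanded, since reads align to their own allele. Select a contiguous candidate that fits step 1.
4. Align to a trusted assembly if you have one. Calculate the expanded fraction as [A − R(1 − m)]/A, where A is assembly length, R is reference length, and m is the fraction of the reference missing.
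5. Tally predicted genes with no transcript or protein support, which can multiply severalfold after shattering. Do not rely on low BUSCO duplication, because broken copies may register as fragmented or missing.
6. Match important gene families to your best assembly at 98% identity, counting reference bases once. Use about 80% to find collapsed paralogs. Extra length with reduced depth and heterozygosity suggests expansion, and the opposite suggests collapse. Reduced depth with raised heterozygosity may mean both, so examine repeats.
7. Test functional enrichment between assemblies of these reads, with a common 1 kb cutoff and false-discovery correction. Anything significant is an artifact. Even contiguous assemblies can show these, and opposing errors can cancel in total length.

**Limits.** The magnitudes have a narrow evidence base, so locate failing settings on your own reads. The procedure is untested for inbred, haploid, long-read, or deliberately phased assemblies.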